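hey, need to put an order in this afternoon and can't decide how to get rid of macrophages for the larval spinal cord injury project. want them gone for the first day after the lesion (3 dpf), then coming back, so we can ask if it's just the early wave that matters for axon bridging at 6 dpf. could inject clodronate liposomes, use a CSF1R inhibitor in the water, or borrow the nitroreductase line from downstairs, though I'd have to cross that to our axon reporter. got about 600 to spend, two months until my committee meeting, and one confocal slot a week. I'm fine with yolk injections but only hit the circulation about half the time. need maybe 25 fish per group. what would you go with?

I'd borrow the nitroreductase line, assuming they have breeding adults. You can use the larvae from the first cross, so there's no generation to wait for. With two heterozygous parents, a quarter carry both transgenes, so collect about 300 embryos over three clutches. Check today that the fluorophores are distinguishable, then order metronidazole, which costs little.

Start with fresh 5 and 10 mM in 0.2% DMSO, protected from light. Treat from 2 dpf so the cells are gone when you lesion, refresh at 3 dpf, and wash out at 4 dpf. Include drug-treated nitroreductase-negative siblings and vehicle-treated positives, plus continuous treatment if tolerated.

Pilot the recovery first by counting macrophages at the lesion daily through 6 dpf. Repopulation can take days, and if it's too slow you aren't testing just the early wave, so wash out sooner. Count on a fluorescence stereoscope and save the confocal for bridging. An mpeg1 driver will also hit microglia, so word your claim accordingly.

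If metronidazole is toxic or ablation is patchy, try ronidazole at 1 to 2 mM, which is worth adding to today's order. A CSF1R inhibitor is the fallback if the fish won't breed, though peripheral macrophage depletion can be incomplete. I'd skip clodronate, because it needs reliable circulation injections and you can't wash it out.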